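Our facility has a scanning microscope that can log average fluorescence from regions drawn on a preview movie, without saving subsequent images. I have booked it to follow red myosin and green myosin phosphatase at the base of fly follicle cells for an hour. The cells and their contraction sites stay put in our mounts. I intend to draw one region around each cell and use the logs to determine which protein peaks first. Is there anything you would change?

One region per cell is the natural first choice, but it would discard your signal permanently. Phosphatase gathers at the myosin patch by depleting the surrounding surface, leaving the cell average nearly flat.

Log two regions per cell: the full outline and a small box inside the brightest medial patch of the time-averaged myosin preview. Simply excluding the edges is insufficient. After bleaching correction, cross-correlate the colors in each region and take their order from the box's peak lag. A rhythmic box within a steady cell indicates redistribution.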